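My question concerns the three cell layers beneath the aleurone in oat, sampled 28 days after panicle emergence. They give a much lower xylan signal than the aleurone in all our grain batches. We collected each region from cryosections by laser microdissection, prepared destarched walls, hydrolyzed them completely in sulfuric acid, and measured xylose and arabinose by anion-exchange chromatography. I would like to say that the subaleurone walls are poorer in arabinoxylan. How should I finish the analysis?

Your reading is reasonable, and an ordinary composition analysis will test it. Low signal in these particular layers is misleading when it comes from an antibody such as LM11. The antibody has to reach the backbone within a wall, and acetyl groups probably prevent that even after arabinose has been removed. That is when urea swelling and NaOH are needed.

You measured sugars released by complete acid hydrolysis. Acid removes acetyl groups and breaks down the backbone, so the xylose is counted whether or not an antibody could have reached it. No unmasking step is called for.

Correct for degradation using sugar standards carried through the hydrolysis. Multiply the free pentose masses by 0.88 to convert them to their mass in the polymer, and divide by the mass of destarched wall. Compare the two regions within each batch, treating batches as replicates, and give the mean difference with its confidence interval. Mention that other wall polymers contribute some xylose and arabinose. If the difference holds, report the lower estimated arabinoxylan content.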